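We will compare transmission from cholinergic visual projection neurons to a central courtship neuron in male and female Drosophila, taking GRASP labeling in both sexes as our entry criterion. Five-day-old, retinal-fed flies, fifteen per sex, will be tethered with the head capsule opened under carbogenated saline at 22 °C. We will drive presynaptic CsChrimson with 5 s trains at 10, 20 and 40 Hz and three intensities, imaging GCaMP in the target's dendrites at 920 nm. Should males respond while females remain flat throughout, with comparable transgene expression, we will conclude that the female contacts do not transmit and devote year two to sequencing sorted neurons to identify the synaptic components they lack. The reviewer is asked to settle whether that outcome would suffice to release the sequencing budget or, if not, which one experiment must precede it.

A flat calcium trace would have to mean absent transmission for the sequencing to be well aimed. Failed reagents are an unlikely explanation, given retinal feeding, comparable expression and responding males. Stray activation of CsChrimson at 920 nm should affect both sexes similarly. GRASP establishes contact, but says nothing about the postsynaptic response.

The range of stimulation looks reassuring, since nine combinations make simple underdriving less likely. However, stronger drive has opposing effects. It releases more acetylcholine onto the target, and it can also recruit more feedforward inhibition. Weak trains might therefore produce too little calcium to detect, while stronger ones are canceled by inhibition that grows with them. Five-second trains across a visual population leave ample time for this, and the male response does not reveal where the balance lies in females. Sex-specific gating is plausible in a courtship circuit, and GCaMP reports shunted or subthreshold input poorly.

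Functional female synapses could thus remain flat throughout. That is a risk rather than a prediction, but it would send a year of sequencing after components that are not missing. More stimulus settings would not resolve it. Imaging under picrotoxin could reveal a masked response, but another flat trace would remain ambiguous, and applying acetylcholine would test receptors without testing these contacts. The deciding measurement must isolate the connection and read synaptic current directly.

The proposed outcome would not suffice, and that judgment can be made with high confidence. The budget should wait for whole-cell voltage-clamp recordings from the target in both sexes, with brief CsChrimson pulses depolarizing the terminals in tetrodotoxin and picrotoxin to suppress network recruitment and fast inhibition. A short-latency female current abolished by a nicotinic antagonist would show that the contacts transmit. Sequencing should be funded only if that current is absent in healthy female recordings and clear in males under identical conditions.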